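Methods that recover some sequences better than others can make common things look absent. Assemble a bacterial genome from short unpaired reads, and many transfer RNA genes disappear because they sit in repeats that no read spans. The genome looks almost complete, and more of the same sequencing will not restore them.

Test reptile blood with one primer pair intended for the parasite Hepatozoon, and a related parasite can outcompete it during amplification. The primers detect Hepatozoon in other animals, yet those with both infections can seem free of it. Both losses are systematic, and neither announces itself.

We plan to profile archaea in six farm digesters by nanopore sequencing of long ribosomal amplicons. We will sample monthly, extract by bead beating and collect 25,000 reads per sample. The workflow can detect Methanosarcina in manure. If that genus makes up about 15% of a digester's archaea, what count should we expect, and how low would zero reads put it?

The calculation assumes that every member has an equal chance of reaching the final table. Where recovery is unequal, losers read low and inflate everyone else's share. Methanosarcina could be the counterpart of the lost genes or masked parasite, with other archaea filling its place. Proportional recovery predicts about 3,750 reads, but the count could be far lower, falsely suggesting that other genera make all the methane.

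Bacterial 16S-ITS-23S profiling can return zero for a genus at 10% or more while detecting it elsewhere, so neither depth nor outside positives sets a ceiling. Unlike the two cases above, this has no established cause, and labs report mixed results. Treat it as a possibility to test in archaea.

1. Put a known mixture containing digester strains through the entire workflow, and check that each appears in proportion.
2. For any important zero, run genus-specific and total archaeal qPCR on the same DNA, with positives and blanks.
3. If qPCR is also negative, report its validated limit as a share of archaeal 16S copies.
4. Without confirmation, state that non-detection establishes neither absence nor low abundance.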